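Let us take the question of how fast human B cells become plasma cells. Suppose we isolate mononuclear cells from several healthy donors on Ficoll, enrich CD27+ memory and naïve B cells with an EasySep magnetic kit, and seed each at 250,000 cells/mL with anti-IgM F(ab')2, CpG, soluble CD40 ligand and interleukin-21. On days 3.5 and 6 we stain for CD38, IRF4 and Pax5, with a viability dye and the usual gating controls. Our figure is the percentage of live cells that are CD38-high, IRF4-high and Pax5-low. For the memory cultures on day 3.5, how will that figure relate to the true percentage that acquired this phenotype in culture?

Circulating plasmablasts are strongly CD27-positive, so some could enter our memory fraction already CD38-high, IRF4-high and Pax5-low. To distort the result, they would have to make up a substantial share of the cells in that gate on day 3.5.

In healthy donors they are roughly 1–2% of blood B cells, so we would seed a few percent at most, even if the kit removed none. They also survive poorly without stromal support or survival factors such as APRIL, and they divide little further. Memory cells, meanwhile, respond vigorously to CpG, CD40 ligand and interleukin-21. By day 3.5 they have begun to expand, and the newly differentiated cells should be roughly a tenth or more of the culture. Death and dilution should leave the carried-over cells at around one percentage point or less.

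Our figure should therefore closely match the true percentage of live cells that acquired the phenotype in culture. We can read it as early differentiation of memory cells, with the naïve cultures expected to lag well behind at this point.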